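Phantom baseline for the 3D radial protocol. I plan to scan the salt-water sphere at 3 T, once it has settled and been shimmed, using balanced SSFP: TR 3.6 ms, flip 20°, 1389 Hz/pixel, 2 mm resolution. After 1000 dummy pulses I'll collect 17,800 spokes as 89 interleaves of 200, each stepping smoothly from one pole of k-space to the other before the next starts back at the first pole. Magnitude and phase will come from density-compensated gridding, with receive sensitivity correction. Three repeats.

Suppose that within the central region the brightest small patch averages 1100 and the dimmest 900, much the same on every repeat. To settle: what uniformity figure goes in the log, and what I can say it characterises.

The usual integral uniformity is 100 × [1 − (maximum − minimum)/(maximum + minimum)], and your patches differ by 200 on a sum of 2000. What that describes depends on where the spread comes from.

One candidate is eddy currents, since balanced SSFP is sensitive to phase changes between successive repetitions, and the resulting artefact would repeat. However, that needs large or irregular gradient changes, and your 200 smooth steps per interleave keep them small. The return to the first pole is abrupt, but it affects only one transition in 200. Its transient can linger in salt water, yet a small phase kick every 0.72 seconds is unlikely to produce anything like ±10% in averaged central patches. Covering both poles also supplies nearly opposed readouts, which largely cancel direction-dependent phase errors. I would not change the ordering.

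The other candidate is the transmit field. Water's high permittivity makes that field uneven at 3 T, typically strongest centrally, to a degree set by the sphere's size and salinity. At 20°, salt water is well below its optimum balanced SSFP flip angle, so signal roughly follows the local flip angle, and receive correction does not remove that dependence. This could readily account for much of your spread. It is a stable part of what a phantom baseline measures, so it affects how you label the figure without invalidating it.

Log 90% integral uniformity, equivalent to ±10% about the midpoint of 1000, along with the region, patch size, coil, phantom fill, position and correction method. It characterises the repeatable central magnitude uniformity of this sphere with this scanner, protocol and reconstruction, including transmit shading and any residual receive shading. That is a sound baseline for later scans made the same way, though it does not isolate the trajectory's contribution or describe phase uniformity or uniformity in a head.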